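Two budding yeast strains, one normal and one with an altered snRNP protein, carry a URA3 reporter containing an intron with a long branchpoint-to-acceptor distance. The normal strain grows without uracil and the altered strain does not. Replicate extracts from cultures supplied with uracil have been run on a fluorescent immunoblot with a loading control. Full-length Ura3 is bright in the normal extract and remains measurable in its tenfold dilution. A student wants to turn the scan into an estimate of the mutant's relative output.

A ratio taken hastily can drift toward one and hide a defect when both lanes contain mainly background. To see whether that applies, follow the signal from its source.

Let a strain splice a fraction f of its reporter RNA and make protein P = kf, where k covers expression and turnover. It grows when P exceeds a threshold G. Its band has intensity S = aP + B, where a is the detector response and B is background, and is measurable when P exceeds a limit D.

The plates establish that P(mutant) < G < P(normal). Because D usually exceeds G, both outputs could lie below D. Both intensities would then approach B, and blotting would require a more efficiently spliced reporter.

Here the normal extract is measurable after tenfold dilution, so P(normal) is at least about 10D. The existing reporter is suitable, whatever its spacing.

Proceed with ordinary densitometry. Within the linear range, calculate (S − B)/L for each lane, where L is the loading signal, and divide the mutant mean by the normal mean. If the mutant band is undetectable, report an upper bound.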